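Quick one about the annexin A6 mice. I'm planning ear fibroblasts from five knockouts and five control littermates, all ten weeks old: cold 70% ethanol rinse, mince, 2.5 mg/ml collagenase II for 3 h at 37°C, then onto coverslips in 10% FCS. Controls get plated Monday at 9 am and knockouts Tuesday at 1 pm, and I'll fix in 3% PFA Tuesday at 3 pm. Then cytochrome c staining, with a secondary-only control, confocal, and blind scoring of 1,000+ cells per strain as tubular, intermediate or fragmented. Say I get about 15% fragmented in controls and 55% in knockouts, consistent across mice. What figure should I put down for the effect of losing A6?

Your score reports the balance of mitochondrial fission and fusion at the moment of fixation, and that responds to cell stress and spreading as well as genotype. By Tuesday at 3 pm, your controls will have had 30 hours on glass and your knockouts only two.

Two hours after mincing and a long collagenase digestion, fibroblasts are still rounded or just spreading. Their mitochondria are often fragmented, and crowding around the nucleus makes tubules hard to recognise. By 30 hours, most will have flattened and rebuilt their networks. That could plausibly produce the whole gap, so you could see 15% versus 55% even if A6 did nothing. Every knockout shares the short recovery, so consistency across mice doesn't help, and neither does blinding or the secondary-only control. Knockouts might also be more sensitive to isolation, but you can only examine that with matched timing.

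I wouldn't put down any figure for A6 loss. The 40 percentage points mix genotype with recovery time, and these data can't separate them. Isolate and plate both genotypes together, then fix at the same interval, say 48 hours, with a later matched point to check that any difference persists. Report that difference using the five mice per genotype.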